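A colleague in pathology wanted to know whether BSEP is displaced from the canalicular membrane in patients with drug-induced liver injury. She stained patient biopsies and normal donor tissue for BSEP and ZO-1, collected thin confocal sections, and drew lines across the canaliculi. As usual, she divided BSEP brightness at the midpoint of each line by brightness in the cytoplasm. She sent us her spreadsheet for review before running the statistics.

The images are reusable, but the numerator should change. At the midpoint, a thin section can pass through microvilli or through open bile space. A healthy canaliculus can therefore look depleted, and her ratio is likely to understate any real difference.

She should read BSEP where ZO-1 shows that membrane is in focus. Looking only at ZO-1, she should choose perpendicular profiles with two resolved peaks whose heights agree within 15%, separated by a valley below 20% of the lower peak. She should then total BSEP in a 0.5 µm window centered on each peak. That total is divided by the combined signal from the adjoining 0.5 µm outward and a deeper 1 µm cytoplasmic window on both sides. The midpoint is left out. Lower values indicate retrieval, and each patient counts as one replicate.

The support for this ratio comes from rat liver, and the optical explanation is untested. For human biopsies, she should adapt the permitted peak spacing, check that donors agree, and confirm that tissue with known retrieval scores lower.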